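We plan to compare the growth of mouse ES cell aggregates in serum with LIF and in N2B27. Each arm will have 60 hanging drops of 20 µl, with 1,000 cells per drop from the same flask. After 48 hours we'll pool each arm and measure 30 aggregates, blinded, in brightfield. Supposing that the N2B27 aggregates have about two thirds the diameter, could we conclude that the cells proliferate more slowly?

Your inference uses the size of one object to stand for everything that grew in its container. That works if the material is divided up in the same way in both arms. When a treatment also changes the number of pieces, smaller pieces can look like less growth even though the total is unchanged.

Here the medium can do just that. Sharing a fixed volume among k equal spheres multiplies the diameter by k^(-1/3), so four aggregates would each be 63% as wide as a single one. You could get your supposed result with no difference in proliferation at all.

Although drops with serum and LIF give one aggregate, N2B27 drops of about 800–1,000 mouse ES cells typically give several of unequal size. Nobody knows which difference between the media is responsible. The evidence is only qualitative, so treat my four as an illustration.

Before pooling, photograph about ten intact drops per arm. Report aggregates per drop and the whole size distribution, setting the debris cutoff from those images so that small aggregates stay in. For proliferation itself, dissociate the entire contents of a known number of drops and count the cells. If you want to compare the diameters of aggregates with equal starting numbers, run both arms in non-adherent, round-bottomed wells and confirm that there is one in each at 48 hours.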